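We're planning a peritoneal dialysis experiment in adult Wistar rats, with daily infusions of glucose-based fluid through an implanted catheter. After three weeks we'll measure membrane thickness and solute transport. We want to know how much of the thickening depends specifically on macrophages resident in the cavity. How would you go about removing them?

The usual choice is intraperitoneal clodronate liposomes, but your question concerns one population, and that tool exploits a property shared by many. Whenever an intervention also alters something else that feeds the outcome, the intended target is held responsible for both. One kinase inhibitor, for instance, produces an unexpectedly large response in mouse kidney, probably because it also raises a circulating hormone that acts there.

In your rats I'd look at the liver and omentum. If macrophages there encourage thickening, you'll blame the cavity too much, and if they restrain it, you could miss a real role.

In mice, even 0.0625 mg, which eliminates resident cavity macrophages without overt neutrophilia, removes most Kupffer cells within 24 hours. Omental macrophages seem partly depleted too. The liver then refills with initially TIM4-negative cells, so restored numbers don't mean that the originals survived. For rats this is a suspicion, and neither the dose nor the markers should be copied untested.

Run a pilot to find the lowest dose that empties the cavity, and examine lavage, liver and omentum at 24 hours, before repopulation can conceal losses. Repeat when dialysis starts and ends, using a validated marker of replacement. Include depleted rats given purified, traceable cavity macrophages, checking where these settle and whether thickening returns. Without that evidence, don't assign the effect to the cavity alone.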